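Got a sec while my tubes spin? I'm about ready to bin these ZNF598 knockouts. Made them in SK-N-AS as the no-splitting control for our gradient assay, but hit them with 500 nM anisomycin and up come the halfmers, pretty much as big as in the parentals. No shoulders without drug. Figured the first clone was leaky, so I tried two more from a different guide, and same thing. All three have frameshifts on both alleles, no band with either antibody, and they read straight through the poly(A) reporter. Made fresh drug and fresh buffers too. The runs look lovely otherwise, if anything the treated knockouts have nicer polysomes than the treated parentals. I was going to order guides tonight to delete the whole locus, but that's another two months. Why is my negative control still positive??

Don't bin them, and skip the guides. Anisomycin produces halfmers even without ZNF598, so deleting the whole locus would give you the same shoulders. Three clones from two guides, with no protein and full reporter readthrough, are about as convincing as it gets.

A halfmer is an mRNA carrying ribosomes plus an extra 40S. Splitting can leave one behind, but it can also be an initiation complex stalled or queued in the 5′ UTR, a plausible but unproven source of yours. What ZNF598 loss suppresses is the shift from polysomes into both 60S and 80S, so those nicer polysomes in your treated knockouts are probably the phenotype you wanted.

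Here's what I'd do:

1. Reanalyse your existing traces tonight. Align the baselines, normalise to total ribosomal area, and compare polysome loss and 60S and 80S gain against each line's own untreated sample. Include 80S even though you'd expect splitting to give only free subunits, and report halfmers separately. If the parentals shift and all three knockouts shift less, your control works. Use their measured shift as the assay's floor, since it needn't be zero.

2. Blot for eS10 or uS10 ubiquitination after 15 minutes of 500 nM anisomycin, with 10 to 20 mM NEM in the lysis buffer. The induced band should be largely gone in the knockouts, which checks for residual activity in a couple of days.

3. If you want to test where the shoulders come from, block initiation before adding anisomycin, using an eIF4A inhibitor such as hippuristanol for a minute or two so that polysomes remain. Initiation halfmers should shrink. You can also blot shoulder fractions for eIF3 and eIF2, though these may need crosslinking to stay bound.

4. If the polysome difference is too small to score, run a time course to find where the genotypes separate best, or digest lysates with RNase and measure resistant disomes, which should accumulate or persist more in the knockouts.

Polysome loss can also come from eIF2α phosphorylation, so include a pair with 200 nM ISRIB before calling it splitting. If today's spin has both genotypes on it, collect and freeze the fractions for those blots.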